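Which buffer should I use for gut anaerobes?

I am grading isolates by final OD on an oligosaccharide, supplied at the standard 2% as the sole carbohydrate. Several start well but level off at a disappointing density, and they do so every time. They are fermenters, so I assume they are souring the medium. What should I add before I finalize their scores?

Most people would add more buffer, but a low plateau at one sugar concentration does not show that acid is responsible. Try less sugar first. Final biomass can rise and then fall with oligosaccharide concentration, and at 2% you could be missing nearly half the attainable yield.

Set up 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% with identical inocula and base medium. Add a known utilizer, plus lactose and sugar-free controls. Follow three biological replicates for roughly 72 hours, as growth sometimes resumes after a pause, and graph blank-corrected final OD against concentration.

A curve that rises and stays flat fits an acid or nutrient ceiling. A hump means that a simple ceiling is insufficient and your scores were too low. Confirm the peak separately, score from it, and report the fraction missed as 1 − (OD at 2% / peak OD).

Such declines are thinly documented, and pH, osmotic effects and impurities all remain possible causes. If you see one, check pH before and after growth, residual sugar, a parallel lactose series and another supplier's material.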